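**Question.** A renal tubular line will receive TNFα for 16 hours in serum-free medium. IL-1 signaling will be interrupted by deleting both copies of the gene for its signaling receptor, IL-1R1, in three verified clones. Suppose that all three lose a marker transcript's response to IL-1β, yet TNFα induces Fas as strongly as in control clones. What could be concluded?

**Model answer.** An intervention is checked on one output and judged on another. That can mislead when the second output needs so little input that a remnant drives it fully. A receptor antagonist, for example, can cut a marker tenfold while sparing Fas, probably because Fas saturates at far lower IL-1 doses. Antagonist blockade must therefore be demonstrated on Fas itself.

That explanation requires some surviving receptor activity, however, and these clones have no receptor. However sensitive Fas may be, IL-1R1 cannot be driving it. The ordinary reading holds without any dose titration: under these conditions, TNFα does not require IL-1R1 to induce Fas.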